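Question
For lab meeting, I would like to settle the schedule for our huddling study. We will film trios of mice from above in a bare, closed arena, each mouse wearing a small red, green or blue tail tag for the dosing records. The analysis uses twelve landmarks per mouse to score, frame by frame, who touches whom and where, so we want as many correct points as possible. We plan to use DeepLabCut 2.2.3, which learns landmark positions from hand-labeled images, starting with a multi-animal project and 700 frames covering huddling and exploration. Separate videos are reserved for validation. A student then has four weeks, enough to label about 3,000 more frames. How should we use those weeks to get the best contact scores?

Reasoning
The natural schedule is to label 3,000 more frames, mostly huddles, on the view that missing points mean too little training. But what else would leave the same holes? As I know the software, multi-animal DeepLabCut detects landmarks, assembles them into animals, and then links those animals over time. A correctly detected nose can be dropped or given to a neighbor in the later steps, especially when bodies overlap. The final tracks would look undertrained, yet four weeks of labeling might barely improve them.

True occlusion would also leave holes, though no schedule recovers a view the camera never had. Background confusion seems unlikely in a bare arena. So assembly is the alternative we can act on, and I wonder whether we need that step at all.

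The arena is closed, there are always three mice, and each has its own color. We could therefore use a single-animal project with 36 landmarks, such as red nose, green nose and blue nose. Each point would come with its owner, leaving no assembly or stitching to lose it. Against that, the tags are small, far from the head and sometimes buried, so the network might put the red nose on the blue mouse. That risk stops me from switching blind. Still, testing is cheap, because the existing coordinates can be reused once each mouse is assigned its color.

So I would spend the first few days converting the 700 frames and training the 36-landmark model beside the multi-animal one, with identity learning switched on in the latter. Compare their final outputs on hand-scored huddles from some of the reserved videos, counting points that are both correctly placed and on the correct mouse, and the contacts they produce. Pixel error on surviving points would hide the very losses we care about.

I lean modestly toward the 36-landmark model, and I am confident the comparison is worth the time. Schedule it for week one, then give the remaining three weeks to labeling the kinds of frames the winner gets wrong.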